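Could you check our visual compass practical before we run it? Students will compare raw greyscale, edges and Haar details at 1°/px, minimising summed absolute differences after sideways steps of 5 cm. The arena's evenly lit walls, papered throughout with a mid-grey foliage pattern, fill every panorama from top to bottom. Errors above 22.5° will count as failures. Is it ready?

You are comparing filters that discard blank regions with a control that keeps them, which can flatter the filters if such a region dominates the score. Outdoors, bright sky handicaps raw greyscale, probably by making it align nearby silhouettes, and the fair baseline there has its sky set to zero.

That problem requires a bright expanse contrasting strongly with the scenery. Your images contain only evenly lit, patterned wall, so the filters have no sky to remove, and a sky mask would select nothing. Raw greyscale is the appropriate pixel baseline for this arena. Run the practical as written, with the same positions and failure threshold for all three encodings.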